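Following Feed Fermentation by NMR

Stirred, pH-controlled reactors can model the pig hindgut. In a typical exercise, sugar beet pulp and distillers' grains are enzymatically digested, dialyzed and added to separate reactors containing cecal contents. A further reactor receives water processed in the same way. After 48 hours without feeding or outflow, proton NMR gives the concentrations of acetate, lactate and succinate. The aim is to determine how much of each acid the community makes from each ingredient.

A spectrum counts acid supplied by the feed together with acid made by microbes. Even lengthy dialysis may leave feed acids behind, and the water reactor cannot reveal them. Therefore, withdraw a sample from every reactor immediately after inoculation, centrifuge it and freeze the supernatant for NMR. For each acid, subtract this initial concentration from the final one, then subtract the corresponding change in the water reactor. The result is the ingredient's net effect. Lactate that finishes above the control may actually have been falling throughout, so each ingredient requires its own initial measurement.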